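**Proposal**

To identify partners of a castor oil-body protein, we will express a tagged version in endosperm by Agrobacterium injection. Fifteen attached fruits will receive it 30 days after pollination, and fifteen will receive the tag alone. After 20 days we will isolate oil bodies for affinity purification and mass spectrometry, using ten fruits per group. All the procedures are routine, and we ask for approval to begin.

**Review**

This design assumes that most of a set of young, growing organs will last three weeks after being punctured and flooded. Early in development, that treatment can be fatal, possibly because cells are still dividing, and a modest surplus is no protection when almost everything dies.

Although you want protein, you depend on the same seed survival as someone measuring oil. Thirty days is still too young, even though oil is beginning to appear. Your five spares per group will not cover the losses, and there will probably be nothing to purify. I can't approve it yet.

Seeds injected between 20 and 30 days nearly all abort within your waiting period. Please change to about 40 days, when oil is being made most rapidly. Specify a suspension at an optical density of 0.2, about 300 µL per seed, and a second puncture to let pressure escape. These are working settings, and aren't known to rescue younger seeds. Even at 40 days, allow for 50–60% abortion: inject at least 25 fruits per group, and divide that number by the fraction you expect to express.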